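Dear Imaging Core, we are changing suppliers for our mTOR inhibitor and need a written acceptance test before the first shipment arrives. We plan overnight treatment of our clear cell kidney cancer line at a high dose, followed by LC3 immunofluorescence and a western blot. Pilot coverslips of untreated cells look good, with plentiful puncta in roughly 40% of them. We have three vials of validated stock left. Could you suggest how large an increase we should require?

The puncta you see arise from a balance, since autophagosomes are continually made and then destroyed in lysosomes. Where that traffic is already heavy, inhibiting mTOR can speed destruction enough to leave fewer puncta and a weaker band. Requiring an increase could therefore reject good shipments.

First, find out which way your validated stock moves LC3. The decrease is documented only narrowly, at high dose, and yours may differ. Fix medium, subconfluent density, dose and time, and complete three or more independent runs. Their drug-to-vehicle ratios will define your acceptance range.

Second, give every run four arms: vehicle, inhibitor, 40 µM chloroquine, and both agents. Try 12 hours and monitor survival, as the combination can kill by 18 hours. Record LC3-II/actin and the share of 200 or more methanol-fixed cells exceeding 20 puncta.

Third, if validated stock lowers both readouts, require shipments to match that drop, with chloroquine preventing it. Also require loss of phospho-S6/total S6 in the inhibitor-only arm. Quarantine shipments giving flat or higher LC3, and discard runs where either the validated stock or chloroquine fails.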